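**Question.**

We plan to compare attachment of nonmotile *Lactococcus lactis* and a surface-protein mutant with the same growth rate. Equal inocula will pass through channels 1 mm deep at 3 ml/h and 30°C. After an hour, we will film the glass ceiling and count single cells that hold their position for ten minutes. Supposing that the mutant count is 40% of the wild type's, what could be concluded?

**Model answer.** Slower growth is the obvious worry, but the growth rates match.

Counting cells at a surface can also confuse proximity with binding, just as a simulated depth profile lumps calcium ions bound to a membrane with free ions at the same depth. For that to happen here, unattached cells must be able to stay where we look. On a channel's floor they can, because gravity holds them there and gentle flow fails to remove them, flattering a poorly adhering mutant.

These cells are scored on the ceiling. They are denser than the medium and cannot swim, so an unattached cell sinks or drifts away. One that stays still is holding on. Use the counts as they stand, and conclude that the mutant attaches less well under these conditions.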